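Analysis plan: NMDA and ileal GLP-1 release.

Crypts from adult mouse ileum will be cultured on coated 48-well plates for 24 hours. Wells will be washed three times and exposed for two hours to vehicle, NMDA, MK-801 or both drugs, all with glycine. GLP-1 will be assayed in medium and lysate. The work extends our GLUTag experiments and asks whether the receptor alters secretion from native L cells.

Buffer. Washes will contain 1.2 mM Mg²⁺, as will stimulations unless a pilot supports less. Omitting it would unblock the receptor, but established crypts can rapidly detach under conditions that GLUTag cells tolerate. Calcium is not sufficient protection.

Pilot. Because this detachment has never been quantified in our system and the outside evidence is slight, spare wells will undergo the complete protocol at 1.2, 0.6, 0.3 and 0.1 mM. We will adopt the lowest concentration matching 1.2 mM for crypt retention, LDH leakage, basal release and forskolin/IBMX response.

Outcome. Media will be centrifuged, and secretion calculated from amounts as 100 × medium / (medium + lysate). Comparisons will be two-sided and paired within mouse.

Quality control. Identical fields will be counted before washing and after incubation in every run. An increase accompanied by missing crypts or lower total GLP-1 will not be accepted as secretion, since losing half the lysate nearly doubles a small percentage.

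Interpretation. At 1.2 mM Mg²⁺ and −60 mV, only about 7% of channels are expected to be unblocked. A null result will therefore not exclude functional receptors.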